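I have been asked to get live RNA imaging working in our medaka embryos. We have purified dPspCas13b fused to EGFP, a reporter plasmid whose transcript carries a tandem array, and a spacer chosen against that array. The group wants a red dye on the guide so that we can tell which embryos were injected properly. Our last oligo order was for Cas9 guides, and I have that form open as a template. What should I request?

I can't copy the Cas9 form, because it treats both ends as available. Cas13 has to recognize the direct repeat, so my first job is to find the other end. A PspCas13b guide begins with the spacer and finishes with the repeat, which leaves me the 5′ end. With RfxCas13d it would be the 3′ end.

I will request 5′ Cy3, HPLC purification, and an untouched repeat ending in a 3′ hydroxyl. Cy3 on that repeat can wipe out labeling, perhaps by disturbing folding or recognition, whereas Cy3 on the spacer tends to give better contrast than a plain guide. I could add 2′-O-methyl phosphorothioate to the first three spacer nucleotides, but the dye helps without it.

A red embryo will only tell me that the injection went in. To know that the guide works, I need green nuclear puncta, distinct from the larger nucleolar clumps and confirmed by single-molecule FISH.

The support for this placement is narrow and comes from zebrafish. I will therefore inject plain and non-targeting guides alongside mine and compare signal-to-noise before ordering more.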